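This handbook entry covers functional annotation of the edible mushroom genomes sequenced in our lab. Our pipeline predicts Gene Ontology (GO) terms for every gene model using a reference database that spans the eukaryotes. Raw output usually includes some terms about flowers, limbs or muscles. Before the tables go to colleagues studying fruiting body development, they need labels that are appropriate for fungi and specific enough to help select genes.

Do not delete whole branches under taxon-constrained terms. A term in legitimate use can sit below, or regulate, one marked as absent from the lineage. This is known from plants, so count the conflicts for fungi in your release.

1. **Pull experimentally supported terms for all fungi.** A single mushroom has too few annotations to cover even routine functions.
2. **Add terms restricted to fungi.** They belong whether or not anyone has used them yet.
3. **Add every ancestor and note its source.** You will need this trail to explain odd entries.
4. **Review each constraint conflict against its annotations.** This is the step that protects real biology. Retain true fungal processes even under forbidden parents, along with effects on other organisms where relevant. Remove apparent computational predictions filed with manual codes, then derive the ancestors again so that rejected records leave nothing behind.
5. **Handle foreign ancestors without cutting their valid descendants.** Try using only "is a" and "part of" links, or keeping those ancestors in the graph but out of the tables. Neither option has been tested, so examine the output.
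6. **Move each disallowed prediction to its most specific allowed ancestor on all upward paths.** A muscle label may reflect cytoskeletal machinery that fungi share. Keep all replacements, mark them as provisional, and archive the original.
7. **Check what was lost and what survived.** Write a reason for each discarded experimental annotation, and find the record behind each remaining animal or plant term. Either can reveal a mistake in the review.
8. **Browse the excluded terms and restore valid functions.** Much fungal evidence comes from yeasts, so mushroom development may be poorly covered. A supervised predictor still needs training examples for any label you restore.

For a broad summary chart, use a GO slim instead. Do not report improved accuracy without testing on held-out experimental annotations, because that benefit has not been established.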